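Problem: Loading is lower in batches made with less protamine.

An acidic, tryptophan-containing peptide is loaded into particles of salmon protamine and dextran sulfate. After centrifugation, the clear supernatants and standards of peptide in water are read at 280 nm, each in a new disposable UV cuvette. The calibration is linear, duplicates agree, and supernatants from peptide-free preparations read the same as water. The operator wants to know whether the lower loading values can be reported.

Yes, report them using the existing calibration.

Water standards can be a problem when an acidic peptide is measured by reversed-phase HPLC. With little or no protamine present, part of an injection can stay in that system and come out with the next one. Standards and supernatants then respond differently, and the remedy is to add the same amount of protamine to both and check a following blank.

Here, however, every solution is read in its own fresh cuvette. There is no shared injector or column to retain peptide and pass it to the next sample, so extra protamine would serve no purpose. The peptide-free controls also show that the other ingredients contribute no appreciable absorbance.

Subtract the blank, confirm that each reading lies within the range of the standards, and convert it to a concentration. Then calculate loading (%) as 100 × (1 − supernatant concentration / total applied concentration). The trend is chemically reasonable, since less protamine offers fewer positive charges to bind an acidic peptide.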